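Read hastily, equal overnight staining for the activation marker CD69 says that two T cell receptors are equally sensitive. But the marker approaches a ceiling, so the weaker receptor can catch up, hiding a gap visible at four hours.

My other reading concerned deleting an essential gene in mouse sperm precursors. Cells that lose it die, leaving those that escaped, so late samples make deletion look inefficient. Both times, waiting erases the evidence.

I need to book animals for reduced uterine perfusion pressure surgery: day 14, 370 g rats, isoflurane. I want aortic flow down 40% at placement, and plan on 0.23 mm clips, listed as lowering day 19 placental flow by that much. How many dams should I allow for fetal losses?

My figure describes a system that has had five days to respond, and such readings can understate the initial change. Clipping is my trigger, and day 19 my overnight stain. Compensation probably softens the deficit, so I'd be budgeting for a harsher insult than I intend. Unlike those cases, I must also change where I measure.

A 0.23 mm clip immediately removes about 85% of distal aortic flow, on limited evidence. I'll start pilots at 0.43 mm, with 0.38 and 0.48 mm in reserve, recording with a distal transit-time probe for ten minutes before clipping and five after. Once a gap gives 35–40%, I'll book animals from fetal survival at that gap.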